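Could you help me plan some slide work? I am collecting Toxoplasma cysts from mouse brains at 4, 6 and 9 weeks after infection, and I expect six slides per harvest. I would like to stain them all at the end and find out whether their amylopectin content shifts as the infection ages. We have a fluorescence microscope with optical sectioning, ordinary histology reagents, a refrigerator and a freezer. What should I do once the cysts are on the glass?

Your most important decision comes on harvest day. Freezer methanol may seem the safe way to preserve a glucan, but fixing and storing cysts in it dulls their periodic acid–Schiff (PAS) fluorescence. You would retain the trend while making the stores look smaller. Unlike glycogen, amylopectin granules do not dissolve in buffer.

1. Fix every harvest in 4% paraformaldehyde in phosphate-buffered saline (PBS) for 30 minutes.
2. Keep the slides submerged in PBS at 4 °C. Do not move them into methanol later, as that is untested, and never pool differently fixed slides.
3. Use spare slides to compare Schiff reagent at 1:4, 1:10 and 1:20 for dynamic range. The usual choice is 1:10 in tap water.
4. On staining day, wash three times in tap water and apply 0.5% periodic acid for exactly 5 minutes.
5. Apply the diluted Schiff reagent for exactly 10 minutes in darkness, then wash ten times in tap water.
6. Mark the cyst walls with fluorescein-conjugated Dolichos lectin.
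7. Image the central optical section of about 30 random cysts per harvest in the red channel, using a single exposure that saturates none.
8. Sort pixels into background, low, intermediate and high bins. Start with 8-bit cutoffs of 10, 25 and 50, adjust them to your histograms, and then leave them fixed. Divide each count by the cyst's total pixels.

To confirm specificity, digest one slide before staining with 10–25 units of amyloglucosidase in pH 4.6 citrate buffer overnight at room temperature. It should lose most of its signal relative to a buffer-only partner.

Your oldest slides will wait five weeks, and the safe limit in PBS is unknown, so compare short and long storage using your first preparation. Reserve separate slides for nuclei, antibodies or red mitochondrial dyes, because PAS interferes with all three.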